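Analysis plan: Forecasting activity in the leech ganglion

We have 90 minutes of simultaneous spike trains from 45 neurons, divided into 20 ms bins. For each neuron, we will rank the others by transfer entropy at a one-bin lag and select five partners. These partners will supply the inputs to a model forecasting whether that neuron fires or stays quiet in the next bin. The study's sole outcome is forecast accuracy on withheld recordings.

A hastily filtered ranking that excluded anticorrelated pairs would lose useful predictors. Such filtering belongs in searches for excitatory synapses, where spikes that predict silence can give unconnected pairs high scores. Our only outcome is forecast accuracy, and predicting silence serves that purpose. We will therefore use unsigned transfer entropy as planned, choose the five partners from training data alone, and compare withheld performance with a model using only the neuron's own past. Selected partners will be reported as predictors, with no claim about anatomical connections.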